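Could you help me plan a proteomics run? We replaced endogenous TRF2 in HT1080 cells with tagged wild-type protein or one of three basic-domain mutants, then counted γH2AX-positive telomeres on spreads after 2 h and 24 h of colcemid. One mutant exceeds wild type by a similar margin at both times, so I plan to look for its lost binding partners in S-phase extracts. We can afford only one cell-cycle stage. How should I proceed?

Count γH2AX-positive telomeres in untreated interphase nuclei from every line before choosing the stage. Your spreads cannot tell you when protection fails.

Foci at 2 h are usually attributed to interphase because mitotic deprotection takes about four hours of arrest. A single TRF2 substitution can apparently shorten that delay, in which case S-phase extracts could miss the relevant interaction.

Score about 45 nuclei per line in each of three biological replicates. Include control cells and knockdown with empty vector. Knockdown must raise the count, and wild-type rescue must lower it, for a negative result to mean anything. Within each replicate, subtract the wild-type rescue mean from the mutant mean, keeping nuclei and spreads separate because they detect foci differently.

If the mutant has no nuclear excess, its 2 h excess indicates accelerated mitotic deprotection, so use briefly arrested mitotic cells. That timing is inferred from fixed samples, so check G2 nuclei and shorter arrests before spending the budget. If nuclear counts are raised, interphase extracts are reasonable, although you have not yet singled out S phase.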